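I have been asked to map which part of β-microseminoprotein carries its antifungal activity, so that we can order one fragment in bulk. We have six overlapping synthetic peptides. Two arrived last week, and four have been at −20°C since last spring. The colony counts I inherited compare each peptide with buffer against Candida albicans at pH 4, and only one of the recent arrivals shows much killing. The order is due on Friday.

I can't draw a map from these counts, because sequence is tangled up with freezer time. These peptides can stop killing during storage, probably by binding trace calcium, and EDTA can bring them back. An acidic buffer made without calcium won't strip off what is already bound, so our best fragment could be among the apparent failures.

I'll rerun all six at 25 µM, both as stored and premixed with 25 µM EDTA. They can share buffer-only and EDTA-only controls, and I'll include known active peptide with EDTA. Replicate tubes will get about 10,000 cells in low-salt pH 4 buffer for four hours at 37°C before plating.

The number for the map is 100 × (1 − colonies with peptide and EDTA / colonies with EDTA alone). That denominator keeps me from crediting a fragment with the chelator's own toxicity.

Nobody knows whether recovery is complete. If an older fragment comes close to winning, I'll compare a small fresh batch before we commit to the order.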